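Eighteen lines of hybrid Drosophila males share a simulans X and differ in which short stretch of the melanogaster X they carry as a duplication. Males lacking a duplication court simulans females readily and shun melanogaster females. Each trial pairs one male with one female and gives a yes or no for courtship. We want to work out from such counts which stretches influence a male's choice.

Model courtship probability as v × a, where v is the line's vigor and a is acceptance, which stays at zero until attraction exceeds deterrence. Melanogaster females lie so far beyond that threshold that one segment may change nothing visible. F1 hybrid females are sometimes accepted, so a shift can register. Therefore, test every line with F1 and simulans females.

Duplication carriers have much lower v, which confounds comparisons with duplication-free males. Within a line, however, the difference in courting fractions estimates v × [a(F1) − a(simulans)], whose sign is independent of vigor. Look for lines where it turns positive.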